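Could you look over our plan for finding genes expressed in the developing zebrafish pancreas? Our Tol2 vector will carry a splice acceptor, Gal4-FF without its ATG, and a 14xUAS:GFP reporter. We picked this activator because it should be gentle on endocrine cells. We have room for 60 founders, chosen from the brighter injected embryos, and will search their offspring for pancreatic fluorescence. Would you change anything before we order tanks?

I would change the activator to Gal4-VP16. Sixty preselected founders should then give eight or nine lines across all tissues, whereas Gal4-FF would give about three at best, probably because it drives the reporter too feebly. Even very bright Gal4-VP16 larvae can look healthy.

If you still favor Gal4-FF, sequence its vector and inject both versions, with and without transposase. Image at three days using identical settings, confirming that embryos lacking transposase are dark. If your version matches Gal4-VP16, a pilot screen is reasonable. If it is clearly dimmer, raise Gal4-VP16 founders.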